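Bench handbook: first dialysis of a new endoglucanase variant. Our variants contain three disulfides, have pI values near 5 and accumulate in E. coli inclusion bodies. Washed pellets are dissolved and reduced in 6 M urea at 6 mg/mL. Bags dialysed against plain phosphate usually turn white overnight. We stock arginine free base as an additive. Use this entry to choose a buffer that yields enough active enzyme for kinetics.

1. Adjust 20 mM phosphate, 50 mM NaCl to pH 8.0 before adding 8.71 g/L arginine base. **Record the cold pH and leave it there.** Expect 10–10.5. This rise can help suppress aggregation, and routine correction can forfeit that help.
2. Acidify separate portions to pH 9 and 8 with HCl. The benefit is not established across proteins, so each variant needs this comparison.
3. Lower the urea gradually to avoid abrupt precipitation. Stirring on ice, double the sample volume three times, with buffer containing fresh 2 M, 1 M and 1 M urea. Add half a volume of urea-free buffer containing 0.2 M arginine, reaching 0.5 mg/mL protein.
4. Give each small bag its own cold bath so the conditions stay distinct. Dialyse for 16 hours, then 6–12 hours in fresh buffer. Longer alkaline exposure risks chemical damage, and alkali-sensitive variants should be excluded.
5. Check turbidity at 340 nm, soluble protein and a non-reducing gel, but select by total activity at a shared assay pH, because solubility does not prove folding.
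6. Try the storage buffer on an aliquot, since the exchange may cause precipitation.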